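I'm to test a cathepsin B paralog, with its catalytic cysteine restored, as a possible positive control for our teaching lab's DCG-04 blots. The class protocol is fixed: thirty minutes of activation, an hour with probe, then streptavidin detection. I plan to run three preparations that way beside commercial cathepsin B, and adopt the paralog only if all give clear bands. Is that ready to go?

The signal needs more than catalysis, since the protein has to last through the incubations and take up the probe. Readouts like that lose true positives. Indeed, a repaired paralog can cut peptides and still resist E-64, go unlabelled and chew itself up. If I were asking whether the repair worked, a blank lane could fool me, and I'd need a prompt cleavage assay against the inactive parent.

But that error requires me to read "no band" as "no activity", and my decision concerns only the band. An active enzyme that stays invisible under the class protocol is as useless to the students as a dead one. The commercial lane will show whether the reagents work. I'll run the three preparations as planned, and record the paralog as suitable or unsuitable for a labelling control.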